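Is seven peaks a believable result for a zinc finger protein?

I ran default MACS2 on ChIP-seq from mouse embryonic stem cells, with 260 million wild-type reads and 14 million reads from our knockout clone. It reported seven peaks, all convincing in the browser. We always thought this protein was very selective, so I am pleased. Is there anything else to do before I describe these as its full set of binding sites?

Data like yours often arise when a lab sequences the ChIP heavily to find rare sites but gives the knockout an ordinary run. MACS2 then scales the ChIP down, which does not reproduce a shallower library. Around half the detectable sites can go missing, so seven may be an undercount.

That behavior is known from only one factor on an older MACS2, but it is easy to test. From the BAM that still contains duplicates, take five random draws of about 18 million reads (`samtools view -b -s 11.07`, changing the 11 each time). Call each against the knockout at q = 0.05. If they regularly exceed seven peaks, retire your original list.

Before claiming completeness, get fragment length L from cross-correlation and call each draw with `-p 0.001 --scale-to large --nomodel --extsize L`. Apply irreproducible discovery rate analysis to all pairs. Peaks consistently passing 0.01 should agree with the draws' default calls; otherwise, try different depths.

Also examine related genes by eye, noting additions separately, and confirm with a biological replicate, since every draw carries the same library artifacts.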